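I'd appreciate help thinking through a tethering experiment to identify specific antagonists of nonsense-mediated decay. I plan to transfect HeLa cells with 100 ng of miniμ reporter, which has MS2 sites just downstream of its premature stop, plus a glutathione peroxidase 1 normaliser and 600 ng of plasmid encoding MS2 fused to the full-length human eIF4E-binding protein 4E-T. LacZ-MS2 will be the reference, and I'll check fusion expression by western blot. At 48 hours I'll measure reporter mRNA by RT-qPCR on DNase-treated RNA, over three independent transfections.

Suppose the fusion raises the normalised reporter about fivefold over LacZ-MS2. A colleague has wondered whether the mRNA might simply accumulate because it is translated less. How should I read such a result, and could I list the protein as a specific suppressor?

The important detail is the protein you have chosen. 4E-T binds eIF4E, recruits DDX6 and the CCR4-NOT complex, and represses translation of mRNAs to which it is tethered. Nonsense-mediated decay (NMD) begins only when a ribosome terminates at the premature stop, so an mRNA that is rarely translated largely escapes it.

Your colleague's explanation is therefore the leading one. If NMD normally holds miniμ at roughly a tenth to a fifth of its stop-free level, strong repression could account for the whole fivefold rise. Placing the MS2 sites downstream of the stop offers no protection, because 4E-T can inhibit initiation from a distance. It can also protect bound mRNA from decapping, which is another way to raise abundance without acting on the NMD machinery.

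Your controls cannot separate these possibilities. LacZ-MS2 does not repress translation, the normaliser has no MS2 sites and so does not share the tethered effect, and the western shows only that the fusion is made. Three transfections would simply reproduce the same ambiguous rise.

I would measure protein output per mRNA from a matched reporter with MS2 sites but no premature stop, or examine its polysome distribution. That reporter's mRNA level will also reveal any general stabilisation. Then move the MS2 sites far from the premature stop, since local interference with termination should depend on position, whereas repression should largely persist. An eIF4E-binding mutant is useful only if you confirm that it has lost repression, because 4E-T can also repress through its other partners.

You could report that tethered 4E-T raises reporter mRNA about fivefold, probably in large part by reducing translation. Do not list it as a specific suppressor unless you find stabilisation that depends on the premature stop and occurs while the reporter is still being translated.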